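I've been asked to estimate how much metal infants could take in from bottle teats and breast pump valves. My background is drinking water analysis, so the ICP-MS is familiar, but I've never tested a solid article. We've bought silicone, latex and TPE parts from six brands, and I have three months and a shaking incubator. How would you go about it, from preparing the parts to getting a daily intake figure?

I'd measure release per part, then scale by daily use.

1. Wash and sterilise six intact parts per product as directed, three for each liquid.
2. Immerse in measured volumes (about 50 mL) of 3% acetic acid and, separately, 50% ethanol, the usual milk simulant, in acid-washed polypropylene. You need both because some elastomers release far more lead or nickel into ethanol.
3. Shake for two hours at 40 °C, three times with fresh liquid. The first represents new parts, the third repeated use.
4. Dilute ethanol extracts tenfold. Analyse with matrix-matched standards, procedural blanks and spikes for each liquid. Watch for zinc from gloves.
5. Taking each element's higher result, multiply blank-corrected µg/L by litres and daily feeds (about eight), then divide by body weight (say 4 kg) for µg/kg/day. Add teat and valve contributions and compare with EFSA values.

Spend two weeks piloting, then recheck the highest releasers after repeated sterilising and in formula, digested alongside unexposed formula, since neither liquid is certain to behave like milk.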